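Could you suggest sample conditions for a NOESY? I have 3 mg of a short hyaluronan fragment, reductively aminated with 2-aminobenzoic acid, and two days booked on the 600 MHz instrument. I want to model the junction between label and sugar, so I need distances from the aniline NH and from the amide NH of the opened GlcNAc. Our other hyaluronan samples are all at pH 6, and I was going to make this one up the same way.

Make pH 9.4 your leading candidate. The aniline NH probably keeps exchanging by protonation even in mild base, while this amide survives more alkali than generic rates predict, so both pH 6 and a compromise near 8 are likely too low.

That value rests on one compound, so check it. Record 1D spectra in 95% H2O/5% D2O at your NOESY temperature from pH 6 to 10, stepping finely above 8.5. Acquire where the weaker NH looks best. Then compare proton and carbon shifts with those at pH 6. Close agreement supports using your model near neutrality.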